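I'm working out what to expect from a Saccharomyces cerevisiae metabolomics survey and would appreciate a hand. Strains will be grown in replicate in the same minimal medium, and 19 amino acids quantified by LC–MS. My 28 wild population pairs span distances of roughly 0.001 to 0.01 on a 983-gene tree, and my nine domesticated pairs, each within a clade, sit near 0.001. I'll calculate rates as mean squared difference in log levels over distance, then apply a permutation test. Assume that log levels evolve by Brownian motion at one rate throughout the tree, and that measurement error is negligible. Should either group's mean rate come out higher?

Let's start with one pair. Under Brownian motion, the difference in log level has mean zero and variance σ²d, where d is the path length between the strains. Dividing its square by d leaves an expectation of σ², whether d is 0.001 or 0.01. The relative scatter is also independent of d, so short distances bring no extra noise.

Now, this method was developed for separate species, and it relies on a tree that describes the ancestry of the trait. Yeast strains recombine, and many domesticated ones are admixed, so a 983-gene distance could misstate divergence at the loci controlling amino acids. That could matter in real data, but we have stipulated Brownian motion along this tree, which removes the mismatch.

Species also tend to differ by far more than the assay noise, whereas close strains may not. If each strain mean has error variance s², we add 2s²/d to the rate, which inflates the closest pairs up to ten times as much as the most distant. For that to matter, 2s² must be an appreciable fraction of σ² × 0.001. We have assumed it isn't, and your replicates will let us check.

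Finally, pairs that share strains or branches are correlated. This leaves the expected means untouched, but it can make a simple permutation test too liberal. If overlap is substantial, we can get the null distribution by simulating Brownian motion on your tree.

So neither group should come out systematically higher, since both have an expected mean rate of σ². With independent pairs, the standard deviation of the gap between the means would be roughly 12% of σ² if the 19 amino acids vary independently with similar rates, rising to roughly 55% if they move in lockstep. We should expect a chance difference in either direction and, usually, a nonsignificant test.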